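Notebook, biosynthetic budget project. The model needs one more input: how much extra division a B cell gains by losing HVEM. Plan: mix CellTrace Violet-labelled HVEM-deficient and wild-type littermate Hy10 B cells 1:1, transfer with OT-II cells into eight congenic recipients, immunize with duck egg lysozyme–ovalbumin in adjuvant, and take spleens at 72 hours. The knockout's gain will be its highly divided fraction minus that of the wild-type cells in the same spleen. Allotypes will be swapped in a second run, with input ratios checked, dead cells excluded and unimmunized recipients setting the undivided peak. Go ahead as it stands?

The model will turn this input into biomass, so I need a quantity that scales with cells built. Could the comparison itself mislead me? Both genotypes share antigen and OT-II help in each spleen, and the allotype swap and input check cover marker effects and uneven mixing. But does sharing that help leave the wild-type cells unchanged? If it is limited and the knockouts capture more, their neighbours may divide less than they normally would. My subtraction would then add the wild type's loss to the knockout's gain. Suppose I read sixty percent highly divided against forty. If wild-type cells among themselves reach fifty-five, the knockout has gained only five points, and the other fifteen would enter my budget as biomass that was never added.

Nothing in the plan could reveal this. Every immunized spleen contains knockouts, whichever allotype they carry, and the unimmunized mice only locate the undivided peak. I can't tell how large the shift will be, so I have to measure it.

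I won't go ahead as it stands. Each run will include a similar number of recipients given two allotype-marked wild-type populations, with the same reference cells, total dose, OT-II cells and immunization. The model gets the knockout's division minus that of its wild-type counterpart in those mice, labelled as a gain in a 1:1 mix. Comparing the reference cells between groups will separately show what the neighbours lose. Merely subtracting the control gap would leave that loss in my estimate.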